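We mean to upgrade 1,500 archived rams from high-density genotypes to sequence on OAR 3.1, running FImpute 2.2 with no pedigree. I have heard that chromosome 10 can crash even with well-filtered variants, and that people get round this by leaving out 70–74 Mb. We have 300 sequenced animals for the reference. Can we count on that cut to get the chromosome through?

Yes. In your setup, that segment can abort the chromosome, and removing it lets the job finish, although what trips the program remains unexplained.

Accuracy follows separately. Imputation copies reference haplotypes matched at nearby array markers. Errors therefore depend on local information, and a few bad megabases among thousands barely move the mean. Hence calculate, per 1-Mb window, the average of cor(true, imputed) over non-array variants, masking and withholding 60 sequenced animals in each of five folds.

Make the cut, record it, and keep but flag other windows under about 0.7.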